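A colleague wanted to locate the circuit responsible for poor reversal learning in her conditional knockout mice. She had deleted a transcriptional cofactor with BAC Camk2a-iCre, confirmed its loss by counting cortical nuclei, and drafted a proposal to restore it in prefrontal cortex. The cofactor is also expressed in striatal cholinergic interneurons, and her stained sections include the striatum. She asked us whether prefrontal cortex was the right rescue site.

The site cannot be chosen until she counts the striatum. Her proposal assumes deletion is restricted to projection neurons, yet this driver recombines in around 80% of striatal cholinergic interneurons too. If they dominate striatal expression and excision is efficient, positive nuclei should fall by 80–90%, even without cell death. That expectation has a small evidence base, so she should verify it.

Using choline acetyltransferase (ChAT) staining, she should measure the cholinergic share of cofactor-positive control cells (f) and the recombined share of ChAT cells in a reporter cross (r). She should compare the mutant-to-control density of positive nuclei with 1 − f × r, then count ChAT cells to assess survival.

If both populations lose the cofactor, either could impair learning. Cortical viral Cre would test the cortical explanation. ChAT-Cre would test the cholinergic one, but it also targets nearly all basal forebrain cholinergic neurons. If those express the cofactor, she needs striatum-restricted deletion or local rescue before assigning the deficit to striatal interneurons.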